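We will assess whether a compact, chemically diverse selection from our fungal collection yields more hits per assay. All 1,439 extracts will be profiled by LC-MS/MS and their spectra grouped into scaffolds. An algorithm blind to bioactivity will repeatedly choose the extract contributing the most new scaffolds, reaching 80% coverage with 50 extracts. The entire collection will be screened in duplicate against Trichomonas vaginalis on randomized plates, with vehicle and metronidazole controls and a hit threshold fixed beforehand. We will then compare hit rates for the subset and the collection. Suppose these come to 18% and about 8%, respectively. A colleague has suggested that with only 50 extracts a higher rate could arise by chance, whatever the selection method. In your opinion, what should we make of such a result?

You should take it as good evidence that the selection enriches for activity against Trichomonas, by roughly twofold.

Your colleague's suggestion can be settled with the numbers in hand. At an 8% hit rate, 50 randomly chosen extracts would contain four hits on average, with a standard deviation of about two. Your subset contains nine, and a random set would reach nine or more only about 1–2% of the time. Small samples give more variable rates, but they are not biased upwards. Chance would be a serious explanation if you had tried many subsets and reported the best, or adjusted the threshold afterwards. Here there is one subset, chosen blind to activity and judged against a fixed threshold in the same randomized screen.

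Since every extract will have been assayed, you can show this without further bench work by drawing several thousand random sets of 50 and reporting where yours falls. Nine hits leave the exact size of the gain imprecise, but the conclusion that this selection yields more hits per assay stands.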